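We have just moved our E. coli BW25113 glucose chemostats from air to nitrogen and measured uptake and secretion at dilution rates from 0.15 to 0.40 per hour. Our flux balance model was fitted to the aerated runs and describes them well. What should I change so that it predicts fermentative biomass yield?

Most people would simply close oxygen uptake, but that retains aerobic ATP maintenance and underpredicts yield in fast growth. Total maintenance reaches roughly 70 mmol/gDW/h in fast aerobic cultures, against a nearly constant 20 anaerobically.

With oxygen closed, fix each measured growth and succinate rate, then tune maintenance until minimum glucose uptake matches your measurement. Fit a line against growth rate, letting it be flat. Replace the growth-associated cost with its slope and the non-growth-associated cost with its intercept. Evidence across laboratories is mixed, so confirm using withheld acetate, ethanol and formate rates.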